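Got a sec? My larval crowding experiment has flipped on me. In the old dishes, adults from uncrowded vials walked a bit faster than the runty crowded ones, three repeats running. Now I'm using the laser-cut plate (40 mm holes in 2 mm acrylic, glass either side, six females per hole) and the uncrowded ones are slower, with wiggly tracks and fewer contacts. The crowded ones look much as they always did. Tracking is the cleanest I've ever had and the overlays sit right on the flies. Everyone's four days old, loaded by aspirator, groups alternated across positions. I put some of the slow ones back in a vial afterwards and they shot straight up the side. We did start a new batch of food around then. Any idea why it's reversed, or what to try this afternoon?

I suspect the 2 mm plate is too shallow for your big females. That height lets flies walk but can make their paths less straight and reduce their contacts, and bigger flies probably feel it more. Uncrowded larvae make larger adults, and by four days they're full of eggs, so they may be brushing the glass while the runts still fit. Their sprint up the vial suggests they're healthy, and your overlays and alternated positions make tracking or position effects unlikely.

This afternoon, cut the same plate from 3 mm sheet, or stack a second 2 mm plate to give 4 mm. Run both groups at 2 mm, at the greater depth and in the old dishes, using flies from the same food batch. Three or four holes per combination for ten minutes should show a reversal this large. If headroom is the problem, the uncrowded flies will speed up and straighten out in the deeper plate while the crowded ones change less. Score the edge and centre separately, since whole-arena averages can hide an effect. Also put calipers on the acrylic, since nominal 2 mm sheet can run thin, and take a close phone video to look for flattened wings or a crouched gait.

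If they're slow at both depths but fine in the old dishes, suspect cutting residue or the glass surface. Wash with mild detergent, rinse well and air the plate for a couple of days. Avoid ethanol, which crazes laser-cut edges. The food becomes the main suspect only if they're also slow in the old dishes, in which case rear both densities on two batches side by side.

Assuming depth is the answer, settle on 3 mm for everyone, going deeper if the big females still differ from those in the old dishes. You may get more overlaps, but with one treatment per hole, identity swaps usually barely change the hole's average (correct a few videos to confirm). A dried coat of Sigmacote on the top glass helps keep ceiling walking down. Leave the 2 mm runs out of your crowding comparison, and report speed in body lengths per second as well as mm per second, since size alone could explain some of your original difference.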